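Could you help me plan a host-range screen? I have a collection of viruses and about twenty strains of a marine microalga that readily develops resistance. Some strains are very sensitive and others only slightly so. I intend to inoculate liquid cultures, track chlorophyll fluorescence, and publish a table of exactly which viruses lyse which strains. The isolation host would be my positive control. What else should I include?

Include soft agarose plates for the whole panel. In Ostreococcus tauri with its type 2 viruses, weakly susceptible strains can clear on plates without lysing in liquid, and liquid alone can miss up to about half of their plate positives. Nobody knows why. Your alga may differ, but agreement on the isolation host would not exclude the risk.

Use the same lysates, starters, light and temperature throughout. Embed cells in 0.15% agarose, spot 3 µl of lysate in duplicate, and score at 7 days. Alongside, follow triplicate 200 µl cultures, with 10^6 cells and 10^7 virus particles per ml, against uninfected controls for 15 days. Inspect whole curves for slow lysis or regrowth.

Repeat disagreements in both formats with tenfold dilutions and a virus-free filtrate control. Discrete plaques indicate propagation, while clearing only in concentrated spots leaves infection unconfirmed.

Publish the two sets of results separately with their doses, and describe each negative as no lysis detected under those conditions.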